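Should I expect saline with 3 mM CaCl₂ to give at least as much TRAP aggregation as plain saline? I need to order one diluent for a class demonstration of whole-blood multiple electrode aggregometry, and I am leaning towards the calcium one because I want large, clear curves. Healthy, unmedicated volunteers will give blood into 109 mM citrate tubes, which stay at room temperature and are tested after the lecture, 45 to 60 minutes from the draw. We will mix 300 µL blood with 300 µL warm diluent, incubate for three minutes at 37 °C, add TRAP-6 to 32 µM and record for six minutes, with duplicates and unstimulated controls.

Citrate prevents clotting by lowering free calcium, and in doing so it also leaves platelets with less than they would ideally have. TRAP-6 activates PAR1 directly, without needing thrombin generation, but the fibrinogen binding and aggregate growth that build an impedance signal depend on divalent cations. Restoring some calcium should therefore help or make little difference.

The amounts matter, because too much could start coagulation in the cuvette. With the usual one-to-nine fill, the blood contains about 10.9 mM citrate. Equal dilution brings that to roughly 5.5 mM, while the diluent contributes 1.5 mM calcium on top of somewhat under 1 mM from the blood. Citrate remains in clear excess. This is partial recalcification, with free calcium still well below physiological levels, so clotting during three minutes of incubation and six of recording seems unlikely. The unstimulated controls would show a spontaneous rise if it occurred.

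Could the extra calcium instead shrink the response? Very low calcium can exaggerate thromboxane-dependent secondary aggregation with weak agonists such as ADP, so more calcium does not invariably mean more aggregation. But 32 µM TRAP-6 is a strong stimulus that depends little on that amplification. Its strength is more likely to narrow the advantage of calcium, because the response in plain saline may already be substantial.

Nor does the handling give me a reason to expect a reversal. Testing at 45 to 60 minutes allows the blood to settle after collection without ageing for hours, room temperature avoids cold activation, and the warm diluent and incubation bring it to assay temperature. Healthy, unmedicated donors should respond well, although their curves will differ in size. A preliminary comparison would mean obtaining both diluents and extra blood to settle a difference that hardly affects a demonstration.

Yes, I would expect at least as much aggregation on average with calcium, allowing for ordinary scatter between individual runs. Order the saline with 3 mM CaCl₂ and keep the protocol as written.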